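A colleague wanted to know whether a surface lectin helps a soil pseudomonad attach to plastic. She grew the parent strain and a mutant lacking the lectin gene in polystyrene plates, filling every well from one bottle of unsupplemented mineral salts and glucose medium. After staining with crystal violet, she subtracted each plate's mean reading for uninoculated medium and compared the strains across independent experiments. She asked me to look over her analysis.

Protein added to a well can cause more staining in sterile medium than in a culture, so subtracting a protein-only blank can create false inhibition. That matters when some wells are dosed with protein, and it calls for a common blank with the protein-only wells reported separately.

Here, however, nobody added protein. The strains differ genetically and received identical medium, so uninoculated medium is the right blank for both. Her subtraction is sound, and she should go ahead and report the difference between strains with its confidence interval.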